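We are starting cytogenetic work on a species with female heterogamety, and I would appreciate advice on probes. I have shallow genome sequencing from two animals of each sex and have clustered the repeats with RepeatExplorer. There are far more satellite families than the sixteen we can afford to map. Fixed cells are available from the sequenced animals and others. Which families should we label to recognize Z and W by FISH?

Reserve at least eight of your sixteen probes for families chosen without regard to sex bias, and give the others to biased families.

The reason lies in what the female/male ratio measures. With total autosomal amount A and sex-chromosome amounts Z and W, it is about R = (A_female + Z + W) / (A_male + 2Z). If A is 40 units, Z is 1 and W is 6, a sixfold difference between the chromosomes becomes a ratio of about 1.1. Differences in location do not register at all. Conversely, autosomal variation among four animals can produce your highest ratio, and demanding a large absolute excess will not remove it.

First, divide abundances by library size and compute R for every family.

Next, fill the reserved places. Take satellites mapped to sex chromosomes in related species, followed by those in a supercluster with ribosomal DNA, particularly if silver staining shows a nucleolar organizer on the suspected pair. Use the remaining places for clear tandem repeats, mixing your most abundant with moderate ones around 0.1–0.25% of the genome. Only hybridization will show whether the largest are diagnostic, dispersed or present at all centromeres.

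Then pick up to eight with R ≥ 2, no male reads or R < 0.75, working downward in abundance in each direction. Retain strongly female-biased or female-only families even under 0.02%, since they can provide W-exclusive signals despite their noisy ratios.

Finally, hybridize several females and males, including those you sequenced, whose karyotypes may explain odd ratios. Score the arm, position, number and brightness of sites. Where both sex chromosomes are labeled, add a second marker in another color to orient them. Accept only consistent differences, because Z sites can be polymorphic.

Treat these proportions as a starting point. They rest on few species, support for rare families is thinner still, and very similar sex chromosomes may lack any diagnostic satellite.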